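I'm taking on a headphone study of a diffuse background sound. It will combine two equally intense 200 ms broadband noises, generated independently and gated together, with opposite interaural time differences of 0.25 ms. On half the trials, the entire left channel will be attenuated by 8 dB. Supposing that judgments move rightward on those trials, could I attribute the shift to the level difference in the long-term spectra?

Overlapping sounds with opposed timing can make averaged spectra deceptive. When one is a delayed copy of the other, interference can produce level differences that alternate across frequency. Listeners then favor the lead even against the 500–750 Hz band, probably by weighting timing during envelope rises.

All of that requires a shared waveform, and mine are independent. Their powers add without stable comb filtering, neither starts first, and neither systematically owns the rises. The attenuation supplies the only consistent asymmetry, and it points right in every band. I'll compare attenuated with unattenuated trials in the ordinary way, and attribute a rightward shift to the imposed level difference.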